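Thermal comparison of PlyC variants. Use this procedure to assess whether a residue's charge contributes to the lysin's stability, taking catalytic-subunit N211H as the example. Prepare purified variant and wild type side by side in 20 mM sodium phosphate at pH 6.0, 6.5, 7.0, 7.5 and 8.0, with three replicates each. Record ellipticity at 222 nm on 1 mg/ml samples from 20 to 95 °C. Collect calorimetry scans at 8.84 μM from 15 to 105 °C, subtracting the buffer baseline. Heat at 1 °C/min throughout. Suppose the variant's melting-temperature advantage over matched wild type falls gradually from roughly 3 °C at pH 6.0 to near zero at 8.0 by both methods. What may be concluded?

A histidine side chain typically has a pKa of roughly 6 to 7, so it is substantially protonated at pH 6.0 and almost neutral at 8.0, whereas asparagine stays uncharged. A benefit from positive charge should therefore fade across this range, while one from packing alone should largely persist.

Changing pH also titrates other groups and could conceivably alter the fold before heating. However, pH 6 to 8 in phosphate is mild, and each comparison is against wild type in the same buffer, so shared effects subtract out. To mislead, a structural change would have to affect only one protein and follow the histidine titration range while being unrelated to the new histidine's charge. That is unlikely with a single substitution, and any substantial unfolding would already be visible in the ellipticity at 20 °C.

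Conclude that the protonated form of His211 very likely stabilizes the catalytic subunit, by about 3 °C at pH 6.0, while neutral histidine offers little over asparagine. Agreement between the two methods supports the shift, and little of the benefit should be expected at pH 7.4.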